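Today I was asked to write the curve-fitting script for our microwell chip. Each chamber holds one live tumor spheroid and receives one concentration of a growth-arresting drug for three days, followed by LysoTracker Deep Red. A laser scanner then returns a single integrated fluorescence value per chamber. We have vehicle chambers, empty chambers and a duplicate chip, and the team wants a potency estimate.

I need a descending model. Stress might suggest a lysosomal peak, but this scanner sums dye in the living outer layers, just as a microscope would. Arrested spheroids contain less tissue than controls, which outweighs slight brightening, so the signal should drop even before cells die.

I will subtract empty chambers, divide by vehicle, and fit a falling sigmoid, allowing two steps if needed. Each midpoint estimates potency for reducing viable tissue. Since our chip is unvalidated, I will check that ATP from the duplicate gives EC50 values within about twofold.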